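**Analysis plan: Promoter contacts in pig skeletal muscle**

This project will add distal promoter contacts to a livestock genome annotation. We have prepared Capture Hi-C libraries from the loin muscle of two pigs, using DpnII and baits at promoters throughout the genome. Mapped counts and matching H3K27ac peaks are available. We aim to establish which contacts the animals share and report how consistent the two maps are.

Counting only identical fragment pairs would make the animals seem more different than they are, because sparse sampling shifts calls between nearby fragments. Expected exact agreement ranges from under 10% with ChiCMaxima to roughly half with GOTHiC, and a higher rate need not indicate better loops.

After removing trans and bait-to-bait contacts, we will call each animal separately with ChiCMaxima and CHiCAGO. For each call, we will measure the distance to the other animal's nearest call at that bait. These distributions will determine one tolerance for both callers, provisionally 20 kb, which is also a reasonable start for four-base cutters.

We will report exact and tolerant matches as fractions of each animal's calls. The annotation will contain ChiCMaxima calls supported in both pigs within the tolerance, alongside a joint CHiCAGO list. Entries will denote contact regions, as this resolution cannot identify individual enhancers.

Findings differ among laboratories and may not transfer to pig muscle. The analyst must therefore check that offset calls occupy shared peaks in quantile-normalized, smoothed bait profiles.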